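A particle about 120 nanometres across, with a healthy positive charge, looks just right for carrying silencing RNA. Yet if that complex of polymer and RNA has been precoated with polysorbate 80, cells may take up almost none. Possibly it falls apart in culture medium, which measurements in buffer never test.

Now consider cells with defective mitochondrial ribosomes. A blot for one subunit of respiratory complex IV can look normal, perhaps because that protein is long-lived, while other subunits dwindle and enzyme activity drops. In both cases, the reassuring measurement asks less than the real task does.

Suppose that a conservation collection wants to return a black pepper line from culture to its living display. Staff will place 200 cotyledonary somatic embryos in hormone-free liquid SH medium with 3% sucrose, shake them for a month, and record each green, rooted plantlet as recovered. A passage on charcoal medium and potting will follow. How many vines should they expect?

Once again, success is declared under gentle conditions, where a weakness has no chance to show. The flask is our buffer, the root is our lone subunit, and life in soil is the activity nobody has measured. The register will list around 165 recoveries, but expect only about 90 vines.

No analogy could tell you the cure. It is a fact about pepper that the conversion sugar largely sets root quality. Sucrose gives weak taproots, whereas glucose gives thick, branched ones and about 99% survival in a controlled room, possibly because it is absorbed faster. So replace all the conversion sucrose with 30 grams of glucose per litre, pot directly at about 30 days, and record recovery after hardening.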